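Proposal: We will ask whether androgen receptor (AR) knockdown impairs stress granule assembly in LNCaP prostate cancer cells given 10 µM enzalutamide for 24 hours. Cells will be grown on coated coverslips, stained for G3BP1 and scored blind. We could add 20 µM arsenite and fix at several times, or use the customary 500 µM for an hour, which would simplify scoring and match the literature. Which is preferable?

Review: The second option judges a possible helper under an overwhelming stimulus. When a response can reach its maximum on a fraction of its machinery, much of that machinery can go unmissed. Bloodstream trypanosomes, for example, grow normally after losing most of a mitochondrial enzyme. Their weakness shows when its fuel supply is restricted, possibly because the remaining enzyme can no longer cope.

Here AR is the depleted component and granule formation is the undemanding test. Above about 100 µM arsenite the knockdown effect disappears, probably because general stress overrides AR's support. You would get tidy images and wrongly report no role.

Take the first option. Although 20 µM arsenite induces no granules alone, enzalutamide sensitises AR-positive cells to it. Confirm this in your control-siRNA cells with 0, 10, 20, 50 and 100 µM, choosing the lowest dose that gives clear granules with enzalutamide and background levels with vehicle. Then fix knockdown and control cells at 30, 60 and 75 minutes. Expect fewer positive knockdown cells at the first two times and a closing gap at the third, and describe that as delayed assembly.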